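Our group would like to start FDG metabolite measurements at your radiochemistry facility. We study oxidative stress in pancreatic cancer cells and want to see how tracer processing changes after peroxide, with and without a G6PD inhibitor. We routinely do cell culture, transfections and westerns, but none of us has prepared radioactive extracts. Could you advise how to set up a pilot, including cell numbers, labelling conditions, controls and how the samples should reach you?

I'd start with four conditions in triplicate: vehicle, peroxide, inhibitor and both. Plan to bring live cells so that labelling and extraction happen at the facility, with training and dates agreed beforehand.

Seed one line at about 300,000 cells per well in six-well plates, aiming for 80% confluence two days later. First, titrate peroxide from 50 to 500 µM in your lab, choosing a dose that leaves about 90% viability. Use pyruvate-free medium, because pyruvate destroys peroxide.

On the day, pretreat with 50 µM G6PDi-1 for two hours. Add fresh peroxide and 1 to 2 MBq FDG in 1 ml medium containing 5 mM glucose, keeping the inhibitor present. After 60 minutes at 37°C, wash three times with ice-cold PBS, extract in 0.5 ml cold 80% methanol and spin. Count both pellet and supernatant to check recovery before radio-HPLC.

Include a cell-free well, unlabelled cells spiked with FDG during extraction to reveal processing artefacts, and parallel wells for cell counts, viability and NADPH/NADP+. Stagger labelling to suit the HPLC queue, given the 110-minute half-life. If minor peaks are weak, count collected fractions or pool wells.

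G6PDi-1 can raise uptake and oxidised FDG products even where G6PD knockdown lowers those products, so a rise needn't mean failed inhibition. This may vary between lines, so check yours with control siRNA and separate knockdowns of G6PD and the related H6PD (about 72 hours, confirmed by western). Also test the inhibitor in lysates with glucose-6-phosphate and nonradioactive FDG-6-phosphate separately.

Bring the plates the day before, sealed in a warm insulated carrier, with medium, compounds and a plate map. For a long journey, send filled flasks earlier for plating here.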